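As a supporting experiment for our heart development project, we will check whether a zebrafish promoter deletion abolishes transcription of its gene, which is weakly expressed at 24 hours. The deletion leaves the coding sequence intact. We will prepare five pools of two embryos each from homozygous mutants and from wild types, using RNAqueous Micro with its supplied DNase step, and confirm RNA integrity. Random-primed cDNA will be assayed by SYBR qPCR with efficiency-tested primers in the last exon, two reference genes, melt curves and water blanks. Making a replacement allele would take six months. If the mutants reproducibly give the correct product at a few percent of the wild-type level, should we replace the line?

Let's ask what could give us the correct product in a mutant. Melt curves and water blanks deal with primer dimers and contaminated reagents, while tested efficiencies, intact RNA and two reference genes make a gross quantification error unlikely. None of these tells us that the template was RNA.

Our primers sit within the last exon, which the deletion leaves intact, so genomic DNA gives exactly the same product. We do have a DNase step, but digestion need not be complete, and the gene is weakly expressed. Suppose, for illustration, that wild types yield about one cDNA copy per cell, averaged over the embryo. Each cell also supplies two genomic copies, so carrying through just one or two percent of that DNA would give us a few percent of the wild-type signal. Similarly processed pools could reproduce that background well, and abundant reference transcripts would barely register it.

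We also need to consider what random priming copies. It captures unspliced, antisense and readthrough RNA as well as mRNA, so even real transcription across the last exon need not mean that a coding message survives. Maternal RNA from heterozygous mothers is another possible source, although much of it has decayed by 24 hours. On the other hand, an alternative promoter could produce a functional message from the intact coding sequence, so we cannot simply dismiss the signal.

We should not replace the line on this result, because the risk of spending six months on assay background is substantial. We should first run matched no-reverse-transcriptase controls on the same RNA. If they account for the signal, we keep the line and report no transcript detectable above background. If the signal requires reverse transcription, we test for spliced message spanning the coding sequence, and only finding that would give us good reason to consider a new allele.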